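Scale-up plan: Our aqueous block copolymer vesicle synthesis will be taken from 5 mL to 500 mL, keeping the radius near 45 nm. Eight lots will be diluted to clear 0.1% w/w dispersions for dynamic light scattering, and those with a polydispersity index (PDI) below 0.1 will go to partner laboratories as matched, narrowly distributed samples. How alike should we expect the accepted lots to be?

Internal review: Turbidity would ordinarily raise fears of multiple scattering, but these dispersions will be dilute and clear.

My concern is the inference that things passing one threshold resemble each other. A test makes its survivors alike only in what it senses well, and leaves them free to differ in everything else.

This test responds strongly to aggregates, weakly to small particles, and cannot identify morphology. That is probably why lots with identical PDIs can differ about twofold in radius spread. Partners could receive quite different materials and blame their disagreements on technique.

Expect similar PDIs, then, with no assurance of similar widths. A result below 0.1 does not certify narrow vesicles, a lot refused at 0.13 may beat one accepted at 0.08, and √PDI should not appear on the data sheet as a width.

Make release depend on two further measurements. Transmission electron microscopy should confirm that each candidate, including near misses, contains only vesicles. Small-angle X-ray scattering at about 1% w/w, reaching below q ≈ 0.07 nm⁻¹, should then be fitted for separate radius and thickness distributions, with smearing included. Call lots matched when their mean radii and spreads agree, and reserve "relatively narrow" for a radius standard deviation of roughly 15% of the mean.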